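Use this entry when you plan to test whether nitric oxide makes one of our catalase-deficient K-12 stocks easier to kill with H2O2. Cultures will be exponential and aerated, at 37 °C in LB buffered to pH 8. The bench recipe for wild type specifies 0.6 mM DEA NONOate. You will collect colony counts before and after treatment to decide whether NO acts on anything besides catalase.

1. Start at 0.5 mM H2O2 and confirm growth arrest without death, so that added killing stands out.
2. Compare zero, 0.06 and 0.6 mM donor for 45 minutes. The low dose sensitizes these mutants, while the wild-type dose, for unresolved reasons, does not.
3. Include donor-only tubes, because sensitization means survival below the product of the single-agent fractions, beyond replicate scatter.
4. If only 0.06 mM sensitizes, the bench recipe has hidden a catalase-independent pathway, so use the lower dose from then on.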